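A virologist naturally assumes that a mutant and its repaired control differ only at the edited gene. However, purifying and propagating viruses fixes other mutations, which can exaggerate or conceal the edit's effect while the target sequence looks perfect.

A wheat geneticist similarly trusts a deletion line to lack everything beyond its chromosome break. Sometimes a tiny terminal fragment remains, and its markers are assigned to the wrong region. Both workers take a stock's description for a complete account of it.

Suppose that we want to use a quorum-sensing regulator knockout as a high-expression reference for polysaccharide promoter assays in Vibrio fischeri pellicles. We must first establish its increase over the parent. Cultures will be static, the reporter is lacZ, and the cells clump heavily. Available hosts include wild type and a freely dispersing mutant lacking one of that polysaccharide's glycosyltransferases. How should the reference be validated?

"Freely dispersing" is another incomplete description, and a host's unlisted properties can pass for effects of the tested gene. Here, blocked synthesis can yield a twofold regulator effect that almost disappears in intact cells, so we might approve a useless reference. Unlike the viral variants or wheat fragment, the responsible change is already known, and genotyping cannot expose its influence.

Measure the reporter with and without the regulator in both hosts, in one static experiment. Homogenise entire cultures, or, if aliquots still disagree, lyse thoroughly and normalise all four strains to protein. Accept the reference only if the matrix-producing pair shows a useful increase.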